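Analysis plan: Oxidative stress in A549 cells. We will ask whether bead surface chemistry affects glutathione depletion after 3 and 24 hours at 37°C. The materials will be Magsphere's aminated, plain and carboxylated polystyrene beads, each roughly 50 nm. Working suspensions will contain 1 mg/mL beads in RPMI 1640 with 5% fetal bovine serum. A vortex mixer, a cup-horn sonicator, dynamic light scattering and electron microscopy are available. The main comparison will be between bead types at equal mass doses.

Preparation. The aminated beads will be vortexed only, and made up just before they go onto the cells. Cup-horn sonication aggregates this product in this medium, whereas the plain and carboxylated products stay mostly single. A shared sonication step would therefore make the groups differ in aggregation as well as surface, and the glutathione data could not separate the two.

Plain and carboxylated beads will receive 2 minutes in the cup-horn at 30 W, in cycles of 20 seconds on and 20 seconds off, at room temperature. We adopt this as a recipe that works, without claiming that it outperforms vortexing.

Starting condition. We will measure each suspension by light scattering immediately after mixing, alongside bead-free medium handled the same way. We will look for one dominant peak near the bead diameter and a polydispersity index, or breadth of the size distribution, of about 0.2 or below. Serum proteins can add small peaks and enlarge the apparent diameter somewhat. For the aminated beads, an index around 0.2 and occasional pairs and triplets are normal. Electron microscopy will be used to confirm that single beads predominate. A poor suspension will prompt a review of the stock, medium and concentration.

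Change during exposure. We will hold portions at 37°C and size them again at both assay times. In this medium, vortexed aminated beads develop a substantially broader distribution over 24 hours, with aggregates mainly under 100 nm. The other two types change little.

Interpretation. Glutathione will be expressed relative to untreated cells at each time and reported beside the matching size distributions. Any difference involving aminated beads at 24 hours will be described as a response to a suspension that partly aggregated during exposure. We will base our main surface comparison on the 3-hour data, which allow less time for that drift.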